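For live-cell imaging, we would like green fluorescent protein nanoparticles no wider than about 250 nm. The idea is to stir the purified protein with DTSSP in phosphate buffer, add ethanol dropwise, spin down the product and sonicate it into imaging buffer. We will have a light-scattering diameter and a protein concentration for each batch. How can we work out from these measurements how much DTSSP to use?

A measured diameter is the outcome of assembly in ethanol followed by pelleting and redispersion. DTSSP added at the start is present for assembly and leaves links that persist through redispersion, so you cannot assume that it merely freezes a small size. In desolvated protein preparations, raising that dose can enlarge the product, though fluorescent proteins need their own test.

Write the final diameter as d(c), where c is the DTSSP concentration during desolvation. Hold everything else constant, especially sonication, and measure d(0), d(low) and d(high). To obtain a stable product at c = 0, pellet it, redisperse it in DPBS, and react it with 5 mM DTSSP for an hour at 4 °C before quenching with Tris and washing.

Diameter describes only the surviving particles, so also calculate R = recovered protein mass/starting protein mass.

If d is constant or decreases with c, change pH or protein concentration. If R(0) collapses, try the lowest c that preserves particles. If d(0) is smallest and R(0) is acceptable, add ethanol without DTSSP and crosslink your imaging particles afterward in buffer.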